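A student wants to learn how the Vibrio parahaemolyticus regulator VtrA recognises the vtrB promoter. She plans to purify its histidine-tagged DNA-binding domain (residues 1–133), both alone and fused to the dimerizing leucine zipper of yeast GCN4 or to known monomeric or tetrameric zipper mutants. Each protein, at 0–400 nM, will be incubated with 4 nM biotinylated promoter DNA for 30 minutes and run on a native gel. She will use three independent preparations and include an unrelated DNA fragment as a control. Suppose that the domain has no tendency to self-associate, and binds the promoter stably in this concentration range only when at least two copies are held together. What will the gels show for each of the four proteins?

I start by counting how many binding domains each protein holds together: one for the domain alone, one for the monomeric zipper fusion, two for the wild-type zipper and four for the tetrameric mutant. That predicts the pattern, provided the assemblies survive at assay concentrations.

Could the dimer fall apart on dilution? The GCN4 zipper's dissociation constant is roughly nanomolar to a few hundred nanomolar, depending on construct and conditions. Even taking 500 nM, I calculate that nearly half of 400 nM protein would be in dimers, giving about 90 nM dimer against 4 nM DNA. Binding to DNA would stabilise pairing further. Dissociation could therefore weaken the lowest titration points, but would need to be much worse to abolish the shift. The tetrameric variant is generally very stable.

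Does anything run out? At 400 nM subunits, I have at most 200 nM dimer or 100 nM tetramer, a 50-fold or 25-fold excess over probe. Protein could be limiting only near the bottom of the series. With a rough association rate of a million per molar per second, 50 nM oligomer binds in tens of seconds, so 30 minutes is ample. Two free monomers might land on the same DNA, but with no self-association nothing holds them together, and by the stated assumption they would not remain bound through the gel.

I therefore expect the domain alone and the monomeric zipper fusion to leave the probe unshifted throughout 0–400 nM. The dimeric and tetrameric fusions should both give shifted bands that strengthen as free probe declines, with the tetramer complex probably migrating more slowly. The tetramer need not bind more tightly, since two copies already meet the requirement. If recognition is sequence-specific, the unrelated fragment should stay essentially unshifted with all four.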